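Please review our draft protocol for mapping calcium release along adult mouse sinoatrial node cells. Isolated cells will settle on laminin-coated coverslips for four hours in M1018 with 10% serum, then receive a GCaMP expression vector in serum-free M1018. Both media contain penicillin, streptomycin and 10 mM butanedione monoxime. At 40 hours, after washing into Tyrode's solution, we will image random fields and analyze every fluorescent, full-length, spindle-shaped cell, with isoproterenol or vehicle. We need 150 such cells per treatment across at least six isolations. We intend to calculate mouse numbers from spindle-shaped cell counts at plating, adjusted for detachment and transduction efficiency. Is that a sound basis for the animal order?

We count spindle-shaped cells at plating, but we need cells that are still spindle-shaped at 40 hours, so let's follow one through. It can detach, fail to express GCaMP, or stay attached and fluoresce while shortening or rounding up. Our calculation covers the first two fates and scores the third as a success.

Could that third group be negligible? Adult myocytes remodel in culture, and nodal cells are fragile after digestion and prone to contracture. Serum encourages remodeling, but four hours followed by serum-free medium gives us little to worry about there. Laminin holds cells down without guaranteeing that they keep their length. So we are relying heavily on butanedione monoxime, a weak, nonselective myosin inhibitor. Its acute effects on calcium handling largely reverse on washing, and both treatment groups share the exposure, but washing will not restore a rounded cell. Our recollection, which needs checking, is that blebbistatin preserves cultured adult mouse myocytes considerably better, though labs have had mixed results on this. In any case, nothing in the draft establishes shape retention in this medium.

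Now we put in numbers. We need 300 cells, or 50 per isolation across six isolations, from a tissue that yields few to begin with. If, for illustration, only a third of the attached, fluorescent cells stay full-length, an order sized for 300 gives us 100. Imaging more fields cannot rescue us if the calculation already counts every cell, and admitting rounded cells would defeat the purpose of mapping release along their length.

As drafted, then, we run a substantial risk of ordering too few mice. We should first take two or three pilot isolations through the whole protocol, splitting each between butanedione monoxime and blebbistatin, washed out before imaging. We then size the main order from the number of fluorescent, full-length cells per mouse at 40 hours in the better condition.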